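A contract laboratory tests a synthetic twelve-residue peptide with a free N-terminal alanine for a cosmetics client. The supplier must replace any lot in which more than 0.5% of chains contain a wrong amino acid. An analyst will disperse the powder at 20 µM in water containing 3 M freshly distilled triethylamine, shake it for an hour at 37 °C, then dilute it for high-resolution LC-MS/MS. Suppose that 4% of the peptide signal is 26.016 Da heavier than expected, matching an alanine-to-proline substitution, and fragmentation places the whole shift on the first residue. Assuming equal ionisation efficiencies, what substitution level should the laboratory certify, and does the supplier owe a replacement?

A gain of 26.016 Da tells me that the peptide has acquired C2H2. Replacing alanine with proline does that, but accurate mass gives a composition, and fragmentation gives only its position. I need to know whether anything else in the tube could put the same atoms on residue one.

The water offers no carbon. An hour in strong base could cause racemisation, deamidation or hydrolysis, but none produces this shift. Metal adducts and isotope peaks would be distinguishable at high resolution, and a simple triethylamine adduct would add about 101 Da. Ionisation bias is excluded by assumption.

Triethylamine is more than a base, though. Its ethyl groups can oxidise to release acetaldehyde, which condenses with a free amine, adding C2H4O and losing water. The net gain is exactly C2H2. At an N-terminus, the imine can close onto the neighbouring amide nitrogen to form an imidazolidinone that can survive dilution and chromatography. The high pH keeps the terminal amine unprotonated and reactive, and the resulting fragments would place the shift just where it appears.

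Does fresh distillation dispose of this? Four percent of 20 µM is only 0.8 µM, against 3 M amine, or roughly one aldehyde captured per four million amine molecules. Distillation cannot guarantee that purity, and warm shaking with air can generate more. A real synthesis error remains possible, but finding the change solely on the residue with the free terminal amine makes me favour the preparation. Since genuine proline would persist however the powder was dissolved, removing the amine separates the explanations.

I would certify no substitution level from this run, and no replacement is owed on this evidence. The 4% is probably an acetaldehyde adduct formed during preparation, although that is unproven and the lot has not yet passed. Reanalyse fresh powder in dilute aqueous formic acid without triethylamine, and certify that result against the 0.5% limit.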